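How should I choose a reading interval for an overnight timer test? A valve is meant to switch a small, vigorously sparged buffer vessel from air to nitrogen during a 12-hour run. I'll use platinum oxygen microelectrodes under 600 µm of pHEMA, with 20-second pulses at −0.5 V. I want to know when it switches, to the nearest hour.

Best answer: A long series of readings can gradually alter the sensor that takes them. On these electrodes, 2-minute pulsing inflates the current by roughly 65% a day, which would spoil a concentration measurement.

To mislead you, however, that creep would have to imitate or hide your event. It adds about 3% an hour, whereas nitrogen will remove most of the signal within about an hour. You may well see the baseline rise, but the downturn will be unmistakable.

Just leave a few minutes for oxygen to diffuse back, say five. Plot current magnitude against time, and take the start of the steep fall as the switch.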